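Can a cell ignore what we do to get it ready? Primary blood vessel cells often express added plasmids poorly, probably because they detect foreign DNA and mount a defence. Supplying more DNA helps only inconsistently.

MC3T3-E1 bone precursors switch on a stress signal for hours after simply being replated, so that same-day controls read high. Both routine procedures apparently double as stimuli.

**Exercise**

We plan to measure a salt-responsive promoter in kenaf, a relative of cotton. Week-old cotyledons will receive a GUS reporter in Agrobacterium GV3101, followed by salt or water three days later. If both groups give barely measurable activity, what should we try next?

**Solution**

Delivery is again something the cells can sense, so intensifying it may change their behaviour. Inoculation matches the added DNA, and wound transcription matches the replating signal. Harsher delivery could raise the water control and conceal salt induction. The plasmid case misleads in one respect: in cotton, more stress accompanies more expression, so we must balance the two.

In upland cotton cotyledons, LBA4404 yields around ten times the signal of GV3101 and four times that of EHA105, for unknown reasons. It suits signal-limited work, but both it and Silwet L-77 heighten wound responses, leaving EHA105 with 0.01% Tween 20 as the compromise. Rankings vary between species, so try all three strains with Tween in kenaf. Measure GUS and a wound transcript, including untreated seedlings, and keep the least disturbing strain that clears background.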